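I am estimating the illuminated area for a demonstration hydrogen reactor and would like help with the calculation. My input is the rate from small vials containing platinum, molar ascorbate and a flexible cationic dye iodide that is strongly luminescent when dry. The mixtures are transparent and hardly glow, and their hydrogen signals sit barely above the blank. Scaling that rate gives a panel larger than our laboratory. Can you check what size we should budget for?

Remeasure the rate before sizing anything, because your dye is probably dissolved and therefore nearly inactive. Concentrated ascorbate can displace its counterion, so high ionic strength does not guarantee the aggregates it needs. Titrate sodium iodide into that same medium, trying around 25 mM, until fluorescence yield levels off and microscopy shows particles. Platinum still functions with iodide present. Measure hydrogen there against a vial without added salt, and scale from that rate. Avoid annealing, which may cost about tenfold. That estimate comes from one dye family, so check yours.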